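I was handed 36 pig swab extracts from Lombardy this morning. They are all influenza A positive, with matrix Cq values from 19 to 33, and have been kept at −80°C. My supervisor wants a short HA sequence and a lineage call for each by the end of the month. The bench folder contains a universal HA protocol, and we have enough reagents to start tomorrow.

A rushed report would write off blank lanes as poor samples, when the primers may simply not fit. Universal HA pairs developed around avian viruses can lose most European swine swabs, and even my Cq 19 extract is no safe bet. Another, more degenerate pair would still be a compromise across divergent lineages.

So I will start at the computer, aligning recent Italian and neighbouring sequences in four sets: H3, avian-like H1, human-like H1 and pandemic H1. Each set gets its own pair, giving 180–230 bases over the cleavage site. I will keep ambiguous bases scarce and move any primer whose 3′ end fits badly.

All eight primers go into a single one-step reaction at 0.2 µM apiece. I will cut out the bands, sequence them and match them to references. I expect most remaining gaps to lie above Cq 30.

Mismatch is a likely explanation rather than a proven one, so I will first run both primer options on controls from each lineage under identical cycling. If a strong extract stays blank but yields neuraminidase product, I will revisit the alignment before repeating it.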